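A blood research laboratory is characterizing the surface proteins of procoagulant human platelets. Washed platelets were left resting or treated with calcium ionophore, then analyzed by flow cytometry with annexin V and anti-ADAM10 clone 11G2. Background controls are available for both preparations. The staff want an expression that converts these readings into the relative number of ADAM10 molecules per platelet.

Background-corrected fluorescence is S = kNa, where k is signal per bound antibody, N is surface copy number and a is the accessible fraction. Dividing treated by resting values gives R = (N₁/N₀)(a₁/a₀). Thus R measures abundance only if accessibility stays constant.

On apoptotic T cells, 11G2 staining can collapse despite rising ADAM10 activity, probably because exposed phosphatidylserine lowers the epitope onto the membrane. Procoagulant platelets also expose this lipid, although masking there needs testing.

Obtain N₁/N₀ by surface biotinylation, streptavidin capture and denaturing immunoblotting of equal numbers of intact platelets. Then R/(N₁/N₀) estimates relative accessibility, and values well below one support masking.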